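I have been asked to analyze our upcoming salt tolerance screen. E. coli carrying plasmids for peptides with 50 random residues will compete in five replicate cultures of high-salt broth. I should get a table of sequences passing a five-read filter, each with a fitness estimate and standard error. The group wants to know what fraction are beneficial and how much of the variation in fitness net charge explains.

First I need to know how many independent things the table holds. Distinct sequences in these libraries can be near-identical relatives that pass the filter and recur in every replicate. Most families have one member, but the largest can hold about a fifth of the sequences. If its members share similar fitness, counting rows would narrow my intervals and let that family skew both answers.

Unrelated peptides differ at about L(1 − Σp²) positions, where L is the random length and p gives the residue frequencies. That is roughly 47 of my 50, so close matches won't be chance. Mutation, library construction or recurrent PCR or sequencing errors might be responsible, and I would cluster in any of those cases.

1. I'll count mismatched residues between every pair, including mutations in the constant flanks. This is the Hamming distance.

2. I'll use single linkage, joining any sequences connected by a chain of pairs within a cutoff. I'll try cutoffs from 6 to 29 and choose one where membership is stable.

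3. I'll tabulate family sizes and count the hits in the largest families.

4. I'll represent each family by the member with the highest fitness weight, w = 1/SE². The hit rate is significantly rising representatives divided by families, with a binomial interval on those counts. It describes detectable families only, since a five-read filter can discard all but about one peptide in a thousand, probably favoring the less harmful ones.

5. I'll regress fitness on charge with family as a random effect, then confirm the conclusion using representatives alone, which may cost power.

6. For R², I'll collapse each family's fitness and charge to weighted means, Σwx/Σw, and give that point weight Σw. A large family can still weigh heavily there.

The group will get both sequence and family totals, with every estimate based on families as the independent units.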